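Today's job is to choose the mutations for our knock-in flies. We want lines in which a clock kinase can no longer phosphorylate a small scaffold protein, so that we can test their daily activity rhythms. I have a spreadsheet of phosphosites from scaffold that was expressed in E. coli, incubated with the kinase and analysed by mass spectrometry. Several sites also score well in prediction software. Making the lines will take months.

Before ordering anything, I need to know which sites our kinase actually added. E. coli kinases can modify serine, threonine and tyrosine on a protein with no kinase activity of its own. This spreadsheet would list those sites too, and I could spend months mutating residues that flies never phosphorylate. Prediction scores cannot settle that.

1. I will find the original batch and use it throughout. If it is gone, I will repeat both treated and untreated samples with a new one, since backgrounds may differ.

2. I will blot and map the untreated scaffold, searching all three residues and checking each band, including faster ones. Everything depends on this baseline. There is little evidence on how often proteins come out modified, and if ours shows nothing, ordinary controls will do.

3. If I try phosphatase, I will measure what is left, then remove or inhibit it before adding kinase. Even extra lambda phosphatase can leave real phosphate behind.

4. I will confirm fresh transfer with gamma-labelled radioactive ATP, including no-substrate, no-kinase and inactive-kinase reactions. If I must use antibodies, I will divide unsaturated signal by scaffold amount and subtract the no-kinase ratio, requiring a repeatable rise dependent on ATP and active kinase.

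5. I will have treated and untreated samples mapped together and shortlist only sites that appear or increase. A site present in both stays eligible if it rises. Stretches without peptides get marked as unknown.

6. I will mutate the shortlisted residues in recombinant scaffold and check that new incorporation falls.

Only sites that pass will go into the fly designs. Whether they are used in the animal will still need testing, but I will have a sound reason to connect them with our kinase.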